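Add galactose to suitably engineered yeast, and they make a polymerase that tests whether silenced DNA can be read. Two hours later, silencing looks formidable. Grow them in galactose continuously and it looks feeble, possibly because the enzyme slips through brief openings over many generations.

Now take mice that fall ill days after one dose. Blood markers of heart injury can peak while they seem well and be normal by the time they sicken, probably because leakage has eased and the markers have cleared. Both contrasts exist only for a while.

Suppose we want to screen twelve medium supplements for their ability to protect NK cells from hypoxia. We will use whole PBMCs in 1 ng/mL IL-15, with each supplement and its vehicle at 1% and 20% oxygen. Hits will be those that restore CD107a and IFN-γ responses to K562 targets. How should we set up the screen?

A rescue screen needs a deficit that is still there when we look, and ongoing change in either arm can erase it. Our deficit corresponds to the yeast's silencing or the marker peak. What erases it, at least for IFN-γ, is probably the normoxic cells dividing and losing output. Read late, the untreated wells would already seem rescued, and we could discard a useful supplement. Notice that here the reference moves, so we must watch it separately.

In these cultures, hypoxia lowers both responses on day 3. By day 7, degranulation has levelled and IFN-γ favours hypoxia. So screen on day 3, after a pilot confirms the deficit in our own incubators. Keep the PBMCs whole, because enriched NK cells offer little deficit against K562. Challenge for five hours at the assigned oxygen, subtract unstimulated values, and require a hit to raise the hypoxic response itself. Then test the hits for target killing on day 7, when that function is still impaired.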